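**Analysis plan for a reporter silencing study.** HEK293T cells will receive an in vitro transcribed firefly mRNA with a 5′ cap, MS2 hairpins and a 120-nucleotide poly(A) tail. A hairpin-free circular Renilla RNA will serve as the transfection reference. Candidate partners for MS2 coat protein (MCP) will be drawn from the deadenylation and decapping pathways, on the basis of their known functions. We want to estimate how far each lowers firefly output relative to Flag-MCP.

Selecting candidates by their natural substrates becomes a problem when the tethering target is circular, since it excludes proteins such as CNOT7 and DCP1A that repress circles anyway. In this design, the hairpins sit on a capped, tailed linear message, and the only circle is the untethered reference. Both pathways therefore have their normal substrate, and the candidate list stands.

We will compute firefly/Renilla per well and divide by the Flag-MCP mean. For each candidate, we will report repression as one minus that value, with a confidence interval across independent transfections.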